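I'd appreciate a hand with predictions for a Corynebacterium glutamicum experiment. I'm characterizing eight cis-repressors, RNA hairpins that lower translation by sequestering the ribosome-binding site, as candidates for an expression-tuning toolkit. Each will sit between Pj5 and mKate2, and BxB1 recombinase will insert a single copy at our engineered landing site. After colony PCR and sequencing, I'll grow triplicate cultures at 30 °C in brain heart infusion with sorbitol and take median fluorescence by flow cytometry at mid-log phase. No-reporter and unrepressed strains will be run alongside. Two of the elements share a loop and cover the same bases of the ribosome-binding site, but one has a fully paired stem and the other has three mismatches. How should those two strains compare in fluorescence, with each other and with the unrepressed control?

Translation requires the ribosome-binding site to be transiently unpaired. Since the two hairpins share a loop and cover the same bases, their main difference is stem stability. Three mismatches should cost roughly several kilocalories per mole, leaving the site open much more often.

The growth medium does more than feed the cells, since brain heart infusion is itself fluorescent. However, flow cytometry measures individual cells, background is modest in the far-red mKate2 channel, and the no-reporter strain measures what remains. Background would obscure the ranking only if both hairpins repressed almost completely, which is unlikely with a strong promoter and a substantially weakened stem. Sorbitol and the fluorophore's maturation time affect all strains similarly at matched growth phase.

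Integration also leaves recombination sequences near the cassette, but these are identical across strains and should not interfere with a local hairpin downstream of the promoter. The hairpin itself could alter mRNA lifetime, either by protecting the 5′ end or by attracting cleavage. Protection would have to outweigh a large loss of ribosome access to reverse the order, whereas cleavage of the perfect stem would probably reinforce it.

The fully paired strain should therefore be the dimmest, the three-mismatch strain intermediate, and the unrepressed control the brightest. The perfect stem may approach the no-reporter background, while the mismatched one could approach the control if its stem is short or AU-rich. The exact ratios depend on sequence and mismatch position, and should be calculated after subtracting the no-reporter median.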